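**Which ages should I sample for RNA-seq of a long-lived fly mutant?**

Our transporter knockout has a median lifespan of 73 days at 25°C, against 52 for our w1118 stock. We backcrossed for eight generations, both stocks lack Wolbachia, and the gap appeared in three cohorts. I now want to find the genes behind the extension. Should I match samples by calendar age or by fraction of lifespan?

**Accepted answer**

Separately kept fly stocks carry their own persistent viruses, often without symptoms. Nora virus is common, passes through feces, and may remove a quarter or more of a control's life, making an ordinary mutant look 30–60% longer-lived. None of your checks excludes it. Healthy wild types can reach 70–90 days, so your 52 needs explaining. Either sampling scheme could end up profiling an infection.

Before choosing ages, allow at least two generations for the following.

1. Run Nora RT-qPCR on both stocks, using flies at least three weeks old, a positive control, and a host reference gene.
2. If either is positive, give embryos of both three minutes in 3% bleach and two one-minute rinses in distilled water.
3. Let fresh food restore their bacteria. Feces from untested flies can bring the virus back.
4. Retest the descendants, handle them apart from other stocks, and repeat three cohorts, checking old flies from each for reinfection.

Sequence only if the gap survives, and choose ages from the new curves. If w1118 catches up, something removable was probably responsible, though bleaching cannot tell you which microbe.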